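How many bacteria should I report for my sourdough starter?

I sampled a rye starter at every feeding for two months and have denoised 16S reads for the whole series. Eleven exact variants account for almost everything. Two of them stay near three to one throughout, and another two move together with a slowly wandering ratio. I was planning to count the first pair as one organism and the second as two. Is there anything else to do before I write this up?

Merging steady pairs and splitting wandering ones is common practice, but it could mislead you on both. Separate species on one feeding schedule can keep step, while copies within a genome can wander if your starter holds strains with different copy proportions.

Assign taxonomy to all four sequences and align each pair. Download whole genomes for those taxa and their near relatives, run local BLAST, and tabulate each variant's best full-length hit per genome. A database with one 16S entry per species would hide the very copies you need.

Your steady pair is two organisms if each member matches a different taxon well and the other's genomes poorly. For scale, copies within a genome usually differ by about 1% or less. Your wandering pair can be merged if it covaries tightly and one genome has exact matches at different loci. Mention possible strain mixing, compare read and copy ratios, and look for feedings where one thrives alone.

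Similar sequences with no shared genome stay unresolved, since drafts often collapse copies. In that case, report a range.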